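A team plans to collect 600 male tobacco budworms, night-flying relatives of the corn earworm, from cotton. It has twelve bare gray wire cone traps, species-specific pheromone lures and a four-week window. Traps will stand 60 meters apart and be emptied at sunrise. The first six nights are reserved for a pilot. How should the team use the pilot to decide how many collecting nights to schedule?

Model answer: The simple approach is to divide 600 by the pilot's nightly catch. However, that rate would come from equipment chosen to deliver an odor, with no thought for its visibility. Insects can combine senses as they close on a source, and when they do, a poorly visible trap captures fewer than its bait could supply.

Gray mesh against cotton may be such a case. The pilot would then predict bare-trap catches correctly, yet commit the team to needless nights or suggest that the target is out of reach. In corn earworm, males appear to use brightness contrast, and wrapping wire cones in white cheesecloth raises catches by anything from a modest fraction to severalfold. Kinship makes a similar response worth suspecting in budworm, but establishes neither its direction nor its size.

The pilot should therefore test wrapping as well as estimate yield. The team should form six pairs and cover the cone and collector of one trap per pair in white cheesecloth, using a uniform weave and number of layers and leaving the entrance and funnel open. Lures should be identical, and partners should trade positions nightly. Each catch is divided by its pair's total for that night, with pairs serving as replicates.

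If wrapping helps, wrapped traps should consistently take more than half. The team should adopt the better design and calculate the schedule from its raw nightly counts, adding spare nights for changes in flight activity, without borrowing a multiplier from corn earworm.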